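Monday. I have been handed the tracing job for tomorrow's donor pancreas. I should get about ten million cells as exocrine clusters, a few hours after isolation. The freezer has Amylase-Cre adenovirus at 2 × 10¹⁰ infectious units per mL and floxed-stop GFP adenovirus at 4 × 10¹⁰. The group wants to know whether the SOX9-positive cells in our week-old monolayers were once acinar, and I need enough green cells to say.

My instinct is to infect overnight in the incubator. But the change I want to trace also switches off amylase, and it starts quickly at 37°C. I would be losing my Cre driver while the virus was still arriving.

So I need the cells to stay acinar during a long exposure. At 4°C they do, and adenovirus still transduces them. Presumably they collect vector overnight and make Cre when warmed, while the promoter is still on. That cold night is the decision that matters most. I won't trim it to three hours, which could leave me worse off than a short warm infection.

Tomorrow I'll wash the clusters twice with PBS, settling them for five minutes each time, with no need to dissociate. They go into chilled, serum-free Advanced RPMI plus antibiotics. My main sample will be six million cells, so a multiplicity of 100 means 6 × 10⁸ units of each virus. That is 30 µL of Cre stock and 15 µL of reporter. Then the tube goes into the fridge until morning.

On Wednesday I'll wash off the free virus, add medium with 5% fetal bovine serum at about 10 mL per 100 µL of settled cells, and plate at 37°C. They will look dark at first, because cold cells hardly make GFP. I'll feed on Friday and Sunday, then stain for SOX9 and count green cells per nucleus on Monday.

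I can hope for a little under a third labelled, so an unlabelled cell could easily be acinar in origin too. There isn't much evidence behind this approach, and I'll use the spare cells to check it. One portion gets both viruses overnight at 37°C, one gets constitutive GFP virus to show delivery, and one gets only the reporter to show leak. I'll also fix a coverslip as soon as green appears, to check acinar identity before amylase is gone.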